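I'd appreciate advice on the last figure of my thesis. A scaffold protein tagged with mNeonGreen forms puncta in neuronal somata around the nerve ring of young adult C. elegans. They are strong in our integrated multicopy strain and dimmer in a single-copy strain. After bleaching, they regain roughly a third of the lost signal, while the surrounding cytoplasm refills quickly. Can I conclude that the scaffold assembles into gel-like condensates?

Not yet, because mNeonGreen with no partner can produce everything you describe. It is monomeric in vitro but forms poorly recovering foci in worm neuronal cell bodies, strongly from multiple copies and weakly from one. Moving it to the other terminus would not exclude this.

Give priority to two experiments. First, express free mNeonGreen with the same promoter and at the same level, and compare focus size and frequency in unsaturated images of age-matched neurons. Second, remake the single-copy fusion with mEYFP carrying A206K, at comparable expression and with its own tag-only control. Free mEYFP stays diffuse, whereas ordinary EYFP and mCherry can form foci.

Then repeat the bleaching in about ten animals per condition. After correcting for background and imaging losses, calculate (final − postbleach)/(prebleach − postbleach). Low recovery fits both aggregates and real stable assemblies, so it cannot decide between them.

The evidence on this tag is limited, and your puncta may be real. Believe them if they persist with mEYFP, are absent from its control, and match antibody staining.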